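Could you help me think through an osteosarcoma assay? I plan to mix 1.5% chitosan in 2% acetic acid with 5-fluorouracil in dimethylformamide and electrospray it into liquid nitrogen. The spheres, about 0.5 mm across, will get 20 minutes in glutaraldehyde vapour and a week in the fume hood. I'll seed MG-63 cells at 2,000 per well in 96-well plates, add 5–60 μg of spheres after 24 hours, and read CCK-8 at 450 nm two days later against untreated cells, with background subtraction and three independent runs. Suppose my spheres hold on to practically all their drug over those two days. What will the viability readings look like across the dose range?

CCK-8 measures soluble formazan generated by metabolically active cells. Fluorouracil trapped inside half-millimetre spheres cannot reach those cells, and the spheres are far too large to be internalised. Any change in signal would therefore have to come from the carrier, its residues or its optical properties.

Carrier toxicity would require a substantial soluble dose. The top addition is roughly 0.6 mg/ml in a 100 μl well, but crosslinked chitosan is essentially insoluble at culture pH and generally well tolerated. Even if all its amines carried acetate, that would supply only about 3 mM, which buffered medium can accommodate. Free glutaraldehyde is more potent, but after brief vapour exposure and a week of airing, most should have reacted or evaporated, and serum would scavenge traces. Most dimethylformamide should also have gone. Appreciable killing is therefore unlikely.

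The spheres could also scatter light or absorb at 450 nm, since crosslinked chitosan is yellowish. This could lift the highest-dose readings somewhat, but is unlikely to dominate the signal from three days of cell growth. Using cell-free wells with matching sphere doses for the background subtraction, or reading transferred supernatant, removes it.

Viability should stay close to 100% of untreated cells across 5–60 μg, giving an essentially flat curve with at most a slight dip at the top. A clear dose-dependent fall would be unexpected and would most likely mean that drug was escaping after all, which drug-free spheres processed identically could confirm.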